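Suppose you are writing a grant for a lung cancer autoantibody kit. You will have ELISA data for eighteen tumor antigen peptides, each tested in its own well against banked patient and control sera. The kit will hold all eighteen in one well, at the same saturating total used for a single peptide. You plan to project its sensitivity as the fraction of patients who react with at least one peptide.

**Is that projection sound?**

It is probably too high. At a fixed total, a mixture usually gives less signal than a serum's best peptide alone, so some positives turn negative.

**Which peptides belong in the kit?**

Choose the most strongly reactive ones, rather than every peptide that adds a patient on paper.

**What figure belongs in the grant?**

Laboratories get differing results with mixtures, so run yours beside separate wells on the same sera, giving it its own control-based cutoff at matched specificity. Quote the mixture's measured sensitivity as your preliminary estimate.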